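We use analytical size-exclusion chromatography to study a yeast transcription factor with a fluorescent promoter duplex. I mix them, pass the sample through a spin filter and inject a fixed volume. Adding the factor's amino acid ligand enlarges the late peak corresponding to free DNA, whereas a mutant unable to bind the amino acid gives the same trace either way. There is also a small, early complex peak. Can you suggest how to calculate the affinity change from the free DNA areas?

A quick calculation would count any DNA left on your filter as specifically bound, and could report an affinity loss that does not exist. If the amino acid prevents precipitation, more free DNA reaches the column. The mutant would be unresponsive under either explanation.

Start with recovery. Integrate the free peak, complex peak and any void or trailing signal separately, and divide each by the total area from an equal DNA-only injection. One minus their sum is the unrecovered fraction, provided binding and ligand do not alter the dye's brightness. A shrinking complex peak that accounts for the gain suggests release. A steady complex peak with improving recovery suggests solubilization.

Next, measure fluorescence in unfiltered mixtures before and after centrifugation, with and without ligand. Include the mutant and an unrelated duplex. If much sediments, reduce protein or change salt or detergent, since the nominal concentrations no longer apply.

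Finally, obtain full thermophoresis curves from cleared mixtures with no ligand, saturating ligand and a nonbinding analogue. Divide each Kd by the ligand-free value. The ligand's effect must clearly exceed both the analogue's effect and variation between replicates.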